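Dear student,

A surface chemist who sees an oil-water interface stiffen will assume that nanoparticles are lodging in it. They may merely be piling on top, having sunk through the oil, probably after moisture clumped them. The instrument feels resistance either way, so a heap passes for a film.

A biologist can be fooled similarly when delivering a fluorescent reporter to a layer of cells. The few that glow may be perched above the layer, yet a cell counter includes them as successes. Neither measurement distinguishes "on" from "in", and both overstate what got in. That brings me to your proposal.

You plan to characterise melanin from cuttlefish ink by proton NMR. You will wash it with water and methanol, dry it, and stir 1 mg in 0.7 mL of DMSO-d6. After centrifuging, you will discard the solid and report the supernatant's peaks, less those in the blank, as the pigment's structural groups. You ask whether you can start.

Your only evidence that a molecule is structural would be that it emerged from the same powder. Anything perched on the grains passes that test, just as the settled particles and stray cells pass theirs, and your blank never touches the grains. You could therefore publish an adhering aromatic compound as part of melanin. The biologist can inspect the layer from the side, but you will have to see what comes off.

In washed neuromelanin, the brain's related pigment, only about 5% dissolves, and loose compounds in the first extract mimic pigment signals, notably at 7.2 ppm. I can't say that ink behaves identically, so please keep the solid and find out. Give it three or four extractions in all, each with fresh solvent and 48 hours of very slow stirring, without sonication. Record them identically with water suppression, starting at 8,000 scans, and add a diffusion spectrum. Loose compounds should fade across the series, and small ones should diffuse quickly. Make your assignments only after setting those peaks aside.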